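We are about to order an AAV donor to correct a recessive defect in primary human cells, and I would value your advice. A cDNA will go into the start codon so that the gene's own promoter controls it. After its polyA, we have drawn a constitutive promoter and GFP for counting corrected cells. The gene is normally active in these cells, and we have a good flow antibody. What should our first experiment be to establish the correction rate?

Change the drawing before you order. An independently driven GFP can light up plenty of cells that make none of your protein, possibly because its promoter suppresses the native one. A polyA between them does not guarantee protection. The evidence comes from one locus, and similar donors work elsewhere, so you could keep your version for comparison.

Make the main candidate a single reading frame containing the cDNA without its stop codon, P2A and GFP, followed by WPRE and polyA. Include no internal promoter. GFP then depends on translation of your cDNA. Use homology arms of about 850 bp and keep the genome under about 4.7 kb.

Pilot in cells lacking the protein, since residual wild-type protein can conceal failure. Include healthy, unedited and donor-only samples. Stain with your antibody and compare brightness with the healthy sample. Report the background-corrected protein-positive fraction as your correction rate, and let GFP stand in for it only if dividing it by the GFP-positive fraction gives nearly one. Otherwise, check integration with a primer outside the arm, and redesign if correct insertions are common but silent. Finally, confirm function in bulk and GFP-positive cells.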